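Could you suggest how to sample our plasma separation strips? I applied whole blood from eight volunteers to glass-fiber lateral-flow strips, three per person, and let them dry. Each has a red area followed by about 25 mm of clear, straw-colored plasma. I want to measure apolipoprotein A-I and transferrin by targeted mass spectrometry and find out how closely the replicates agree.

Cut across each strip 5 mm and 20 mm past the red-cell edge, and extract that entire piece. Discard the first 5 mm, however clean it looks. It can yield nearly twice as much protein per area as the rest, inflating your concentrations. Recovery declines gently farther out, so avoid small punches. If a strip's proteins all shift together, multiply its responses by that volunteer's mean total protein divided by the strip's total, and keep the raw values. These distances rest on limited evidence, so check them first with consecutive 5 mm sections from spare strips.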